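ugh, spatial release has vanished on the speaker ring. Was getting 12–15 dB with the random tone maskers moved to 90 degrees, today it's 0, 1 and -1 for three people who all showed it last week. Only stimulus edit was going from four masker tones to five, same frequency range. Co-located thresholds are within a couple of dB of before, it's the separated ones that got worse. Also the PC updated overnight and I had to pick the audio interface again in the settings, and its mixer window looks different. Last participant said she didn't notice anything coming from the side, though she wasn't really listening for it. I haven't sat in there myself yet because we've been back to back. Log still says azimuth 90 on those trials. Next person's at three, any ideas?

The update has probably reset your audio routing, so the maskers are coming from the front speaker along with the target. The log only records the requested azimuth, and a fifth tone wouldn't abolish release.

Before three, sit in the ring and play a separated trial, then noise through each channel using the experiment code. If the side channel comes from the front or several speakers, restore the mixer routing, multichannel output and original driver, and turn off mono or spatial enhancements. If the channels are right but the trial is wrong, try last week's script.

Recheck levels and save the mixer preset. If it isn't fixed in time, rebook rather than run. Flag today's separated data as invalid if the routing was wrong.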